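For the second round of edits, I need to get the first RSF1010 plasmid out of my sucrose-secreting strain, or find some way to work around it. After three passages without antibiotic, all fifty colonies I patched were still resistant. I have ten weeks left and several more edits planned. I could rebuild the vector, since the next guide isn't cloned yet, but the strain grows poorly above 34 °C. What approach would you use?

I would displace the old plasmid with the next one and cure only once, at the end. RSF1010 can be very stable without selection, but two plasmids sharing that replicon compete, so selecting for the newcomer drives out the resident.

- Rebuild the vector with a different resistance marker, and alternate markers between rounds.
- Select only for the incoming plasmid, restreak two or three times, and patch for loss of the old resistance. Confirm by PCR while checking segregation of the edit.
- If your strain is Synechocystis 6803, add nickel-inducible PnrsB driving MazF toxin, with an LVA degradation tag to limit premature killing. Cure by plating on nickel without antibiotic, then patch, as some survivors keep the plasmid. Other hosts may lack the nickel regulators this needs.
- Otherwise, build a final curing plasmid now, with a tightly inducible guide against its own backbone. Use it to displace the last editing plasmid, then induce without antibiotic and screen for sensitive colonies. Test either route early in your current strain.

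I would avoid sacB, because your strain's own sucrose could kill cells or select for sacB mutants before you want counterselection. Heat curing is also a poor fit with your 34 °C limit.

At roughly three weeks per round, ten weeks allows about two rounds plus curing, so prioritise the edits and pair guides and templates if you use Cas12a. Freeze each intermediate.

Meanwhile, keep passaging without antibiotic at high dilution and screen a few hundred colonies as a fallback. If time runs out, you can measure sucrose production with the plasmid still present, against a control carrying the same backbone.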